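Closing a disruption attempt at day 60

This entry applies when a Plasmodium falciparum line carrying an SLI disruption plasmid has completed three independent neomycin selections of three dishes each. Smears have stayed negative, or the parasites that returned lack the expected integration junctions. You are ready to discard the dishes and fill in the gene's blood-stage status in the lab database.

1. Enter "Undetermined (no integrants recovered)". Construct and locus problems affect all nine dishes, so repetition cannot justify "likely essential".
2. Exclude the gene from essential totals. Expect roughly one dispensable gene in six to fail, enough to explain most failures in a redundant family. That rate is uncertain, so check it against our known dispensable targets.
3. Seek a verified knockout or perform DiCre excision, because reclassification needs confirmed inactivation. Enter "Essential" if proliferation stops and "Dispensable in vitro" if it continues.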